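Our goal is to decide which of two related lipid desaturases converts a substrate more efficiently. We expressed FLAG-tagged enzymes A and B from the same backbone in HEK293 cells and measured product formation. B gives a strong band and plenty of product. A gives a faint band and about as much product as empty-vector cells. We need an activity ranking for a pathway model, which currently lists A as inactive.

Express both enzymes from a second vector with a different 5′ untranslated region, and rank them only at matched protein abundance. The reason follows from how product accumulates.

Under linear assay conditions, the measured rate is V = b + aP, where b is cellular background, a is activity per unit of enzyme and P is enzyme abundance. When P is tiny, V is close to b even for a competent enzyme.

Now write abundance as P(i,v) = C(i) × G(v) × H(i,v). C describes coding sequence i, G describes the general strength of vector v, and H describes that particular pairing. Within a vector, the ratio is:

R(v) = P(A,v) / P(B,v) = [C(A) / C(B)] × [H(A,v) / H(B,v)].

Sharing a backbone cancels G but leaves H, which can supply almost the whole gap. Replicates and transfection controls cannot separate H from C, whereas changing the vector can expose it. How often H is large has not been established, so measure it as follows.

1. Choose a backbone that differs between promoter and start codon, and transfer both sequences with their existing tags and Kozak sequences.
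2. Run all four combinations together from at least two plasmid preparations each. Verify linear detection with diluted lysates.
3. Normalize FLAG to loading and compare R between vectors across experiments. A change demonstrates vector dependence, and a value near one argues against inherently poor expression. A persistent gap justifies examining mRNA and turnover.
4. Select constructs and DNA doses that give equal measured P. The enzymes may need different vectors.
5. Measure b in control cells and calculate a = (V − b) / P. Confirm that a normally expressed, catalytically dead mutant gives only background.

Use those values of a in the model, since equal expression need not mean equal activity. If A remains too scarce to assay, list its activity as undetermined with the named vectors in these cells.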